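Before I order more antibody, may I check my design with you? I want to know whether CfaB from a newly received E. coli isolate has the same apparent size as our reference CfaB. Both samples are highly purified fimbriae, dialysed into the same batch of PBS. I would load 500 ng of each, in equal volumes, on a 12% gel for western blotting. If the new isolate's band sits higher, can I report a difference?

A hasty report could dismiss that offset as the familiar slowing of CfaB and so overlook a real difference. CfaB does run higher in E. coli whole-cell lysate than it does from purified fimbriae, and a lysate band has to be judged against standard mixed into a matched CfaB-negative lysate.

Your samples, however, are both purified, share a buffer and will be loaded equally. Neither lane carries the rest of the cell, and there is no difference in salt or total load to separate the bands. Your direct comparison is the right one.

Mix each preparation 1:1 with 2x Laemmli buffer and heat them together. Run them in neighbouring wells beside a ladder, then transfer and probe as usual. Level bands mean that the subunits have the same apparent size at this gel's resolution. Go ahead with the two sample lanes, and if the new band is higher, report that this isolate's CfaB has a greater apparent mass than the reference.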